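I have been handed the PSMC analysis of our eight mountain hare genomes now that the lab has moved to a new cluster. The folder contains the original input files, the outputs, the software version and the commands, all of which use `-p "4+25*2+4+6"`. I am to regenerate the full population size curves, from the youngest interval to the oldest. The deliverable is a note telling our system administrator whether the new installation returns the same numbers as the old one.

A hasty attempt to improve the settings would make a working installation look broken, because a different interval pattern gives different estimates. I should be clear about whether I have any reason to touch it.

I would have one if I were drawing conclusions about recent hare history. PSMC can invent a peak in one young interval, and dividing the first interval can either erase or introduce such a peak, depending on the individual. I would then try first terms of `4`, `2+2` and `1+1+1+1` on every hare and take each animal's least spiked fit.

But my note only says whether two installations agree. Nobody is inferring a population boom from it, and even an artifact ought to reproduce. The archived pattern is the right one.

I will verify the input checksums, match the software version and rerun the commands unchanged. Then I will compare the final theta, rho and interval estimates, allowing for rounding. I will leave out freshly drawn bootstraps, since random resampling would add irrelevant differences. If the numbers match, the installation passes.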